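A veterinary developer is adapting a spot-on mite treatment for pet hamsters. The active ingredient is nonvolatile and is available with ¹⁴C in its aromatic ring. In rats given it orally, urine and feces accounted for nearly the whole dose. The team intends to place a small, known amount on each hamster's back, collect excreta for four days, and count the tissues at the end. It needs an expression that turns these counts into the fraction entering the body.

A quick sum of excreta and tissues would treat any carbon that the hamsters breathed out as though it had never crossed the skin. Following the label shows why.

1. The applied activity D divides into surface and cover residues W, washed dose-site skin S, and absorbed material A. Thus D = W + S + A.

2. Absorbed label stays in tissues, gut contents and carcass (B), reaches urine, feces and cage rinse (E), or is exhaled as CO₂ (C) or organic volatiles (V). The fraction wanted is A/D = (B + E + C + V)/D, with S reported separately as potentially absorbable.

3. The quick sum is therefore low by (C + V)/D. Because C comes from metabolism, neither low volatility nor ring labelling makes it zero.

4. C cannot be borrowed from another species or route. It can be negligible in rats yet around a quarter of A in mice given a low skin dose, beyond what oral mouse data suggest. That evidence is narrow and noisy, so hamsters need their own measurement.

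5. To obtain V and C, keep each animal alone in a sealed, flow-through glass chamber that separates urine from feces, and guard the site against grooming. Lead the exhaust through two isopropanol traps and then two 1 N NaOH traps, all iced. Include the lowest dose.

6. Replace traps at 4, 8, 12 and 24 hours and daily thereafter. Count each individually, shortening the interval if label breaks through to the second of a pair.

7. Verify the source. A dosed chamber without an animal tests for evaporation, and barium carbonate precipitation confirms CO₂. Compare the trapped percentage with the radiochemical impurity level too.

8. Recovery is R = (W + S + A)/D and should be 0.90–1.10. Also compare 1 − R with A/D, since a large W can disguise an important loss.

Without traps, (B + E)/D is only a lower bound unless recovery is essentially complete, and the deficit cannot simply be assigned to C.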